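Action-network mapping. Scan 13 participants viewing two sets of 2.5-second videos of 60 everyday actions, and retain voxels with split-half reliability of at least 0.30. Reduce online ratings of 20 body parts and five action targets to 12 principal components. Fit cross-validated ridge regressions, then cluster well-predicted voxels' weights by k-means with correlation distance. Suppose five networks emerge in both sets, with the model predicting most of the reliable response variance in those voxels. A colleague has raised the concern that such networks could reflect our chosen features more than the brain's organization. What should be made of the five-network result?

Clustering on regression weights can only reveal differences that the features are able to express. For that to make the networks misleading, the features would have to miss much of what drives these voxels, or the groupings would have to be arbitrary divisions of noisy weights.

The results argue against both possibilities. The model predicts most of the reliable variance in held-out responses, so the weights summarize most of each voxel's repeatable response profile. Voxels with similar weights therefore really do respond similarly, and a different feature set that predicted equally well would have to describe largely the same profiles. The features are also identical for every voxel, so differences between voxels' weights come from the brain data. Finally, recovering the same networks from a second set of videos makes noise or the quirks of particular clips an unlikely explanation.

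The colleague's concern would carry weight if the model fitted poorly, but here there is little unexplained structure left to overturn the grouping. As with any k-means solution, five is a useful level of description and need not imply sharp borders, and the feature names describe the tuning without proving what the regions compute.

The result stands. Report five reproducible large-scale networks within the reliable, well-predicted cortex, whose responses to everyday actions are well described by the body parts involved and the targets of the action.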